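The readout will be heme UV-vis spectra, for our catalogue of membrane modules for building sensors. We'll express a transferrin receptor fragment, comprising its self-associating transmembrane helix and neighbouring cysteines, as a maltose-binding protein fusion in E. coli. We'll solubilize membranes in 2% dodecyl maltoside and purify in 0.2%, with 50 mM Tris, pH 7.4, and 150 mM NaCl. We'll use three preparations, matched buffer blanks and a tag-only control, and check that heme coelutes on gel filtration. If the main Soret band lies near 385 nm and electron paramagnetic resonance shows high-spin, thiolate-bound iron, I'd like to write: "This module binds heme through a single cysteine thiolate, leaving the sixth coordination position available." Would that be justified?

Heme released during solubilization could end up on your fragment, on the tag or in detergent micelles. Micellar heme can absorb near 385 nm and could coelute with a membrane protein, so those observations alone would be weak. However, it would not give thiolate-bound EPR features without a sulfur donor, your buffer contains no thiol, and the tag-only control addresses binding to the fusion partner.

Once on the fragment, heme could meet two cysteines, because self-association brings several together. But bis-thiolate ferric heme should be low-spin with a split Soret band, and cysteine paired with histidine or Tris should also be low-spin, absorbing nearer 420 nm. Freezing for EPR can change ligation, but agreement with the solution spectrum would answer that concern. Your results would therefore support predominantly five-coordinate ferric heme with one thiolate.

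That describes the purified sample, whereas your catalogue describes the module, so I need to ask whether purification could have created the vacancy. A bilayer holds these helices close together and aligned. You would replace it with 2% dodecyl maltoside and then keep the protein well above the critical micelle concentration. If that separated the helices or moved a neighbouring cysteine, a two-thiolate site could lose one ligand while keeping its heme. All three preparations would agree, the heme would coelute, and both spectra would faithfully report the altered site.

First principles cannot say which detergent does this to which protein. Experimental results for this fragment indicate that it tends to show two-thiolate binding in Triton X-100 and largely loses it in dodecyl maltoside. That evidence is thin, and helix separation is only a suggested cause.

I would split one membrane batch and purify half in fresh Triton, using 1% to solubilize and 0.1% thereafter. A split Soret band near 370 and 450 nm there would point to a second thiolate and show that coordination depends on the detergent.

Your sentence is therefore not justified. For now, write: "In dodecyl maltoside, the fusion gives spectra consistent with one cysteine thiolate ligand; coordination may differ in other detergents or in membranes."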